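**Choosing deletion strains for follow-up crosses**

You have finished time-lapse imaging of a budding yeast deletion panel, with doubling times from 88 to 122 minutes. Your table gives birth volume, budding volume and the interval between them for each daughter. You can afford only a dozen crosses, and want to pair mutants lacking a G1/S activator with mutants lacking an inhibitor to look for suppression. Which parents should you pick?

**Likely trouble.** Sorting parents by volume gain puts slow growers in the inhibitor group, wasting crosses. In this growth range, birth size predicts about the same G1 duration whatever the growth rate, so slower cells just add less. A slow activator mutant can even look normal, because its longer wait restores the missing volume.

**Remedy.** Assign parents by G1 time.

1. Take at least 100 daughters per strain, born 100 minutes or more before filming stopped.
2. Cut the overlap of the mutant's and wild type's central 80% of birth volumes into ten equally wide bins.
3. Average the ten differences in median G1 duration, mutant minus wild type.
4. Combine per-bin rank-sum P values by Fisher's method. Start at P < 0.001, and require an effect larger than those between independent wild-type replicates.
5. Confirm with 300 daughters, then cross positive scorers (candidate activator deletions) with negative scorers (candidate inhibitor deletions).

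**Before crossing.** This assumes that mutations slow cells as poor nutrients do. Check that wild-type curves of duration against birth size coincide on carbon sources covering your panel's growth rates.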